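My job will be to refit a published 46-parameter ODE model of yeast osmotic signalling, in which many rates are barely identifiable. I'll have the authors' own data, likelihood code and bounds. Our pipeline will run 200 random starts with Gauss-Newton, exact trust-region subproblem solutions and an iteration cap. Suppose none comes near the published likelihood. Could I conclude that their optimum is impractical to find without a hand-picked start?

A mismatch in data scaling or noise model would be the usual suspect, but I'll be using their files and code. That leaves the search, which commits completely to a local forecast known to be partly wrong. Picking the move with the best forecast out of all possible moves tends to favour those whose benefit is overstated.

For me the forecast comes from the Gauss-Newton matrix. Repeatedly disappointing steps could keep the radius from growing until the cap ends the run. I would underestimate how accessible the optimum is, and criticize the authors for a weakness in our pipeline.

So the conclusion wouldn't follow yet. On models like this, solving the whole subproblem can buy fewer successful starts per gradient evaluation than solving within the span of the gradient and Newton direction. Hessian error is probably responsible, though findings elsewhere are mixed and I need my own check.

I'll save the 200 starts and repeat them with the subspace solver: compute the Newton direction by SVD least squares, orthonormalize it with the scaled gradient, and minimize in that plane within the radius. Success will mean ending within two negative log-likelihood units of the best known fit, theirs included. I'll compare counts and counts per gradient evaluation, report both solvers, and use the subspace for further starts unless it clearly loses.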